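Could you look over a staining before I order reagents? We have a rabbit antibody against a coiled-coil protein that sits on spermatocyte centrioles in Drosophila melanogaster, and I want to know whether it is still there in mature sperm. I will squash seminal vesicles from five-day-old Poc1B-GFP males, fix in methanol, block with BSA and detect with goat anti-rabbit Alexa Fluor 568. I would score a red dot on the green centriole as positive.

Order an alpaca anti-rabbit VHH nanobody or a chicken IgY anti-rabbit conjugate instead. Most goat and donkey IgG secondaries label the nuclear base of mature fly sperm by themselves, partly overlapping the centriole. You could get your red dot even if the protein is gone.

After the primary, apply the new conjugate overnight at 4 °C. Wash three times for five minutes in PBS with 0.1% Triton X-100 and three times in PBS, then stain DNA and mount.

Prepare a slide without primary alongside, and image its mature sperm at identical settings. Use a dilution that leaves their nuclear bases blank. Your spermatocytes cannot serve as this control, because they can look clean with a secondary that labels sperm. Only a few VHH and IgY products have been checked, so yours needs testing too.

Your rabbit primary is itself IgG and might also stick, so add a slide with nonimmune rabbit IgG at the same concentration. If only the real primary gives a dot, confirm it with sperm lacking the protein or with a fluorescent fusion.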